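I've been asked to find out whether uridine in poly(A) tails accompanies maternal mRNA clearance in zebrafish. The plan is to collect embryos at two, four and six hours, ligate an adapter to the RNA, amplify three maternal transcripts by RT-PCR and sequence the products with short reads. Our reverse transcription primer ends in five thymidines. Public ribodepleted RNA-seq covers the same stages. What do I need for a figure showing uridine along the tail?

Above all, I need the same tails seen through a different preparation. For sea anemone c-mos and cyclin, this kind of amplicon reads U about as often as A at the first tail position, well above other methods. My zebrafish amplicons may overcount junction uridine. Rerunning my own reads can't exclude a bias built into the library.

So I'll start with the public data. For each transcript and time point, I'll extract reads running from UTR into tail, check the boundary against the genome and calculate U at each position over the number of tails that get that far. A few dozen reads are enough to tell nearly half from a few percent. Then I'll score the amplicons identically and compare whether non-A bases appear, how often and where. Neither dataset gets to be the answer key.

The primer matters too. It selects molecules ending in A, so I won't count U-ended tails with it.

The figure will rest on features common to both preparations. Any amplicon-only junction peak gets marked unresolved and stays out of my clearance argument.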